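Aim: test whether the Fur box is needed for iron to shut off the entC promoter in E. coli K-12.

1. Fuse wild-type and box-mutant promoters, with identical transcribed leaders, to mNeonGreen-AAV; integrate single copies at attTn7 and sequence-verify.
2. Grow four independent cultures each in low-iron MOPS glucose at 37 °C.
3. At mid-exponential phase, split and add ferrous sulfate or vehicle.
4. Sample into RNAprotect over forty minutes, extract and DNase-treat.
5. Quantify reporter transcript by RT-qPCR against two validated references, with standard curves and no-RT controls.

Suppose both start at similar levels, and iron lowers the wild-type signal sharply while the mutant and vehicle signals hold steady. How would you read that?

What strikes me first is that the experiment asks a fluorescent reporter to show a rapid shutoff. Existing protein would linger, even with an AAV degradation tag, and maturation would blur the timing. Here, though, the measurement is RNA. Bacterial messages typically decay within a few minutes, so forty minutes should be ample, and the sharp wild-type fall shows that the assay can follow repression.

Could iron be changing message stability instead of transcription? That deserves thought because iron also switches off the small RNA RyhB, and a mutation near the transcription start could alter the message itself. But the two constructs have identical leaders and coding sequences, so effects on RNA stability should apply to both. A general change in growth or in the reference genes should likewise affect both strains.

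I also wonder whether the mutation damaged the promoter, since Fur boxes commonly overlap core promoter elements. A dead promoter would look unresponsive, but this mutant starts at the wild-type level, from which a sharp fall is measurable. Similar starting levels are what I would expect when low iron has already released Fur. Single copies at the same site make Fur titration and position differences unlikely, while DNase treatment and no-RT controls address a steady signal from genomic DNA. Ferrous iron can oxidize in aerated medium, but the wild-type response shows that enough reached the cells, and the steady vehicle samples argue against an effect of splitting or culture age.

I would read this as good evidence that the Fur box is needed for iron to shut off this entC promoter under these conditions, and I am quite confident in that reading. Fur binding is the likely mechanism, although the experiment directly tests the DNA site. None of the risks I considered holds up against the design, so I would go ahead as planned.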